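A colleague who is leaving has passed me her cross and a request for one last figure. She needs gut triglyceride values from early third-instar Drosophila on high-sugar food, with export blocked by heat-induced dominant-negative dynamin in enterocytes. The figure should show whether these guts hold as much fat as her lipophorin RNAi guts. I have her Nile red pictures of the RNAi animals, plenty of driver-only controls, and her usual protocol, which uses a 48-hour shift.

I must cut the dynamin induction to about 6 hours. Her long shift suits lipophorin RNAi, where fat stays put. With dynamin, the build-up of the first 3 to 6 hours has receded strongly by 24, so copying her protocol could make a working block look useless. The suggested cause, a delayed loss of uptake, remains unproven.

I also can't assume that timings judged by eye in second instars will hold for older larvae on sugar. I'll image both my cross and the controls after 0, 3, 6, 9, 12 and 24 hours at 29°C, and adopt the first point that resembles her pictures.

Then I'll grow the real batch almost to stage at 18°C and start the pools on warm food one after another, so that dissection delays don't lengthen anyone's induction. A few extra guts will tell me how much internal standard to add, and stained siblings will show whether I caught the loading. I'll express triglyceride per polar lipid and plot species proportions too, since her guts were blocked for far longer.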